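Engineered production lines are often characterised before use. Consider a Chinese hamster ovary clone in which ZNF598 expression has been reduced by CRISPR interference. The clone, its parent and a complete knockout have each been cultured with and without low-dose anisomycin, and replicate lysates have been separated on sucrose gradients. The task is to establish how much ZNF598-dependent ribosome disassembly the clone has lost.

Quantify polysome loss together with the gains in both 60S and 80S. Exclude halfmers, which anisomycin induces even in human ZNF598 knockouts and which would understate the defect. For each region, let Δ be its fraction of total ribosomal absorbance with drug minus that without. Percentage loss is 100 × (Δparent − Δclone)/(Δparent − Δknockout). Average the regions that clearly distinguish the controls. Support for this score is limited to one human line, so first verify that the hamster knockout dampens these shifts.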